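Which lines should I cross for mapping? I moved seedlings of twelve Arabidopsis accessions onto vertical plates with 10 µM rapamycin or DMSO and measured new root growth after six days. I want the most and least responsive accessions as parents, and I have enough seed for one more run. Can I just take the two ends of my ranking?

On agar, rapamycin can stop inhibiting roots within a day or two, possibly because it precipitates. Six-day totals then squeeze accessions together, so noise may pick your parents. Evidence for this fading is limited, so check it in your remaining run. Mark root tips at transfer and every 24 hours. For each accession, divide each day's mean growth on rapamycin by its mean growth on DMSO that day. If these ratios climb towards 1, rank all accessions over the same early window, before the climb, and choose parents from that ranking.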